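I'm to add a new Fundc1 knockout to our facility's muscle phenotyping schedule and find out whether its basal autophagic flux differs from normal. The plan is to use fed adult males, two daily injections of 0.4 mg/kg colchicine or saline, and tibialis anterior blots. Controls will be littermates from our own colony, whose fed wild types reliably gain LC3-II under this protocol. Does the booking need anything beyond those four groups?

The thing that would make me enlarge it is a colony whose fed wild types don't respond to colchicine. Most do at this dose, but the picture varies across labs, so it has to be checked locally. Where the response is missing and the technique is sound, I'd apply to add mice fasted during treatment. I wouldn't reach for 0.6 mg/kg, a potentially lethal dose.

Here the local check is already in hand. Our wild types accumulate LC3-II while eating, on this same protocol. I'm also being asked about basal flux, so taking their food would change the question and burden them for nothing.

That leaves the ordinary job. I'll randomize each genotype to intraperitoneal drug or saline, spread the groups evenly across gels and normalize to a loading control. Flux is the colchicine mean less the saline mean, and the wild types in this run will serve as its working control. A clearly smaller increase in knockouts will point to impaired flux. I'm booking the four fed groups.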